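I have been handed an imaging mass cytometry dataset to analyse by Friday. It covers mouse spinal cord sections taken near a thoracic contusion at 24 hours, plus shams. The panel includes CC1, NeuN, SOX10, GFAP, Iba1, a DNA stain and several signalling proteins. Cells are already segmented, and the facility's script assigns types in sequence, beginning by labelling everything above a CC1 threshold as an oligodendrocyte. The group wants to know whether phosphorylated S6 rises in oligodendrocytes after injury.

These data arise when metal-tagged antibodies bind a section, a laser ablates it, and the metal counts are assigned to cell outlines. The instrument therefore inherits whatever CC1 binds, and after contusion that can include nearby grey matter neurons. A gate that works perfectly in shams could put neuronal phospho-S6 in my oligodendrocyte column.

I would then be measuring f × N + (1 − f) × O, with f the neuronal share of the gate, and N and O the positive rates in those neurons and in oligodendrocytes. The evidence is too sparse for me to guess f.

I will draw grey and white matter masks at matched distances and compare CC1 and NeuN overlap between groups. Because NeuN may drop after injury, I will also inspect the images for big cells with large, weakly stained nuclei. The key change is requiring nuclear SOX10 in the grey matter gate. Then I can recompute each mouse's rates for both cell types and see whether any rise persists. If SOX10 has failed, I will limit oligodendrocyte conclusions to white matter and mark the rest as unresolved, possibly neurons.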